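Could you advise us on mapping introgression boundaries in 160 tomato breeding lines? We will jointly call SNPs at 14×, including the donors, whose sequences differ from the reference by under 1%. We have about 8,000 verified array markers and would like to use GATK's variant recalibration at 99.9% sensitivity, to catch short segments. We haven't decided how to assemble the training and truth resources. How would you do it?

Donor divergence is the usual worry, but yours is far below the extreme levels at which recalibration loses its advantage.

The delicate part is turning a list of things known to exist into examples of good data. Some will be badly recorded in any new experiment, and a system taught to approve those records is likely to approve similar mistakes.

Some of your array sites may have ambiguous mapping or lopsided strand support. Including them probably distorts the model, and your sensitivity setting would force the cutoff down to keep nearly all of them. The resulting false SNPs could suggest tiny introgressions or smudge real boundaries, although the evidence for the added noise is indirect.

Build the resource only from markers that pass hard filters in your own callset. After joint calling, select the array records with their annotations intact. Look at the distributions, then remove sites meeting any of QD < 2, FS > 60, MQ < 40 or SOR > 3. Losing roughly a tenth would be unsurprising. Assign what is left to both training and truth, set the prior to about 13, and apply the model to your raw calls at 99.9%.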